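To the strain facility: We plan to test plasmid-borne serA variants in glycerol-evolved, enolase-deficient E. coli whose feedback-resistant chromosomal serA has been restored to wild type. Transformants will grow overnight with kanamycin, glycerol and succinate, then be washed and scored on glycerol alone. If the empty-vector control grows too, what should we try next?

Reply: Your cells multiply on the scoring substrate before you score them. Any mutant that uses it better can gain ground during that time. Similarly, with certain yeast editing plasmids, the biggest colonies tend to be unedited, probably because cells that discard the costly machinery grow fastest.

Many single serA changes can restore your host's growth, so inactive plasmids could get credit for chromosomal suppressors.

Change the overnight medium, since glycerol plus succinate probably enriches these mutants. Use M9 with kanamycin, 40 mM succinate and xylose, trying 5 to 10 mM. Xylose precultures hold off escape in the plasmid-free host, so confirm this with about eight separate empty-vector colonies. Wash three times, follow them on glycerol for at least five days, and sequence chromosomal serA from any that grow.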